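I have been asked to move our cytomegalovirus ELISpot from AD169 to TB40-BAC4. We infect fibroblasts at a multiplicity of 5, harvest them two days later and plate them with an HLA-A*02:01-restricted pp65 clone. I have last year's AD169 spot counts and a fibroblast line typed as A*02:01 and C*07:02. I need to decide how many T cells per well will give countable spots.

Normally I would assume somewhat fewer spots and double the input, but extra T cells cannot find peptide that is not displayed. Targets first offered at 48 hours may give only background, even with IFN-γ pretreatment. AD169 probably outruns evasion through its huge pp65 load. With less antigen, TB40-BAC4's US11 seems sufficient, although US2, US3 and US6 are missing.

So my first plate will ask whether there is any signal. I'll use a generous T cell input on TB40-BAC4 and titrate down on AD169-infected and peptide-loaded targets, with uninfected wells throughout. At matched inputs I'll calculate (infected − uninfected) / (peptide-loaded − uninfected).

An HLA-C*07:02-restricted IE-1 clone goes on the same targets, because its allotype largely escapes US11. If that clone and the peptide wells respond, absent pp65 spots indicate poor presentation. If both clones see only peptide, I'll stain for IE-1.

Findings vary between labs, and engineered T cells cultured with targets from the moment of infection can respond. I'll check timing, dose and effectors individually on one stock before fixing a cell number.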